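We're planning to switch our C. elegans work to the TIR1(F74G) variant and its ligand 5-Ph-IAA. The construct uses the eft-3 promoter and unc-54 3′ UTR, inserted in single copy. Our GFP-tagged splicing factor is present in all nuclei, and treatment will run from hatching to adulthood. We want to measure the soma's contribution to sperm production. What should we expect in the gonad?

You would be defining the affected tissue by one inherited label, in a setup where its boundaries haven't been checked. Such labels often cover extra populations, whose contributions get added to the intended one's. Gut microbiologists meet this when genes meant to flag a bile acid pathway turn up in samples nearly lacking its products, probably because other bacteria carry related genes.

Your label is the promoter and UTR, and the extra population could be developing sperm. If those cells lose the factor, you will overestimate the soma's contribution.

With ordinary TIR1 and 1 mM K-NAA from hatching, this nominally somatic driver can strongly deplete germline targets. Weak germline expression is the likely explanation, though labs don't all get the same result. For your variant it is a suspicion, but changing the ligand gives no assurance about where TIR1 is made.

Measure background-subtracted GFP in germ cells during sperm production, using your actual dose and tagged worms without TIR1 as the reference. Also compare germline-only and single-tissue somatic versions of your construct. Count a sperm defect as somatic only where the germline factor is demonstrably spared.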